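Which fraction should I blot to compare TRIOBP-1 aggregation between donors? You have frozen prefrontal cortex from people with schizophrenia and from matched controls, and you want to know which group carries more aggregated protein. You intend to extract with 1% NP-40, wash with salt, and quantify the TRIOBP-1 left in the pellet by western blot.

That pellet can reverse your conclusion. TRIOBP-1 binds actin, and mildly washed rodent brain pellets keep actin along with aggregates. In some human cortex samples, schizophrenia donors have about half the control signal in mild pellets, yet show a band far more often in stringent pellets, where it is likely aggregate.

To fix this, wash until actin is gone. Work at 0–4 °C in 50 mM HEPES pH 7.5. Extract twice with 0.5% Triton X-100 (20,000 × g, 20 minutes), and run later spins at 130,000 × g for 45 minutes. Wash twice in 1.6 M sucrose with 0.5% Triton. Rotate for 16 hours in 1 M NaCl, 20 mM MgCl2, 30 mM CaCl2, protease inhibitors and 40 units/mL DNase I. Wash once without DNase and twice in 0.5% sarkosyl, then dissolve in buffered 8 M urea with 1% SDS.

Try this first on tissue containing a known aggregate. Once the pellet keeps that aggregate and loses actin, process your donors, score bands blind as present or absent, and compare the proportion positive in each group.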